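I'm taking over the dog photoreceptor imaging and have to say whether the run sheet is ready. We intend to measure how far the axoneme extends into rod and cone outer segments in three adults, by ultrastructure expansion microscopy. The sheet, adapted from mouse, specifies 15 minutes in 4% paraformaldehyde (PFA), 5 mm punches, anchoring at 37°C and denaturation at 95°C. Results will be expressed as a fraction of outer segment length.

My ratio joins two structures of different toughness, and the sheet assumes that one quick treatment will hold both. If a preparation secures the skeleton but not the material around it, the skeleton can look reassuring while the outline I measure it against has changed.

My denominator is the part at risk. Dog outer segments come out severely damaged after 15 minutes, probably because their membrane stacks are still too loosely stabilized. A snapped one would make the axoneme seem to reach further along it, and uneven swelling could push the fraction either way. Normal connecting cilia in the tubulin channel would give me no warning.

My instinct is that more crosslinking would stop the tissue expanding. In dog retina, though, prolonged PFA fixation still gives roughly fourfold expansion, with centrin inside the axoneme and CEP290 outside it as usual, and outer segments fare better.

So I won't sign the sheet yet. I'll rewrite the fixation as 4% PFA for 3 hours, then 2% PFA for 24 hours, on the eyecup before punching. Nobody knows the minimum adequate time, so I won't trim it. Denaturation stays at a full 90 minutes, and I'll compare rhodopsin and cone arrestin with unexpanded sections before calculating any fractions.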